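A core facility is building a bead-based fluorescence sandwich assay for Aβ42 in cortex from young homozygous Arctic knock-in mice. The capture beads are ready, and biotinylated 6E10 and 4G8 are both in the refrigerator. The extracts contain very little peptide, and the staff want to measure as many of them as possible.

In the linear range, signal is S = B + kfC, with background B, concentration C, accessible epitope-bearing fraction f and response k. With blank noise σ, the detection limit is approximately 3σ/(kf). Arctic alters the 4G8 epitope and may lower k, but f and σ also differ between antibodies, so the map cannot rank them. Indeed, limited evidence favors 4G8 on MSD plates. For beads, serially dilute one pooled extract with each detector, and keep whichever quantifies furthest with acceptable linearity and spike recovery. Because k may change, absolute concentrations require Arctic standards.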